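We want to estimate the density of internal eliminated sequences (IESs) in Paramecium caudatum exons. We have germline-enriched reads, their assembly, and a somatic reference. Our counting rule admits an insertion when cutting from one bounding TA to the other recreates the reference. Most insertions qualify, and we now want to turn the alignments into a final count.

The rule allows only one cut per insertion. Consider two IESs separated by s spacer bases.

1. Each excision leaves one TA, so the soma retains TA-spacer-TA, totaling s + 4 bases.
2. When s is tiny, even one, alignment yields a single gap.
3. An outermost cut leaves just TA, which is s + 2 bases too few, so both elements go uncounted.

Therefore, search rejected insertions and reassembled read-only sites for the somatic TA-spacer-TA internally, and cut on either side. Require exact restoration and two TA-bounded parts, neither shorter than your shortest confident IES. Accuracy is unmeasured, so check reads crossing all boundaries.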